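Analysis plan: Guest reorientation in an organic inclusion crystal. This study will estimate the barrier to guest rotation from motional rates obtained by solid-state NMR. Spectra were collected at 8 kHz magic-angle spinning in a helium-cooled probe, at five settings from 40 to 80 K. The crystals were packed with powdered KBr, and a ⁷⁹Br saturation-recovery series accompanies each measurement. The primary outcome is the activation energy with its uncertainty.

Temperatures will come from bromine T1 in the standard way.

That choice would need more support near room temperature, where T1 changes only about 0.5% per kelvin. There it can depart from the KBr shift reading by roughly 10 K and stretch a span by half, even while following the set points. Reports are mixed, so anyone working in that range should check both readings against an independent thermometer such as methanol.

Our settings lie between 40 and 80 K, comfortably inside the relation's calibrated range of roughly 20–296 K. Sensitivity here is several percent per kelvin, so a 2% error in T1 costs less than 1 K. Relaxation is usually the better KBr thermometer under these conditions, and no additional standard is planned.

The analysis will proceed as follows.

1. We will confirm from the logs that each recovery series was acquired after equilibration, with the same spinning rate and gas flows as its guest measurement.
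2. We will fit the integrated bromine signal to M(t) = A − B·exp(−t/T1), inspecting the residuals and confirming that the longest delays reach the plateau.
3. We will solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶ numerically, with T1 in seconds and T in kelvin. As a check on the code, 40 K should correspond to about 9.5 s and 80 K to about 1.2 s.
4. We will convert the confidence limits on each T1 into temperature limits using the same equation.
5. We will regress ln k on 1/T, allowing for uncertainty in both variables, and multiply the slope by −R to obtain the activation energy. Any systematic curvature will be reported.
6. We will tabulate settings, relaxation times, derived temperatures and rates alongside the barrier and its confidence interval.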